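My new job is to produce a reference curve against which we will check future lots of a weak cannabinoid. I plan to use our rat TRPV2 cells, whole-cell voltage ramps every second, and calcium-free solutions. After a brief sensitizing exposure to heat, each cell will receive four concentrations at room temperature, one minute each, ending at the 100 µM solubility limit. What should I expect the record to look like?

I am picturing a staircase, but that presumes a minute is long compared with the time the response takes to settle. Any sluggish system turns a series of input steps into a continuous slope, with each reading caught on the way up. Making the signal bigger need not cure this.

For rat TRPV2 with a weak cannabinoid, several minutes at 25 °C can be insufficient even after heat sensitization. That is an observed property with no established explanation, and I cannot hurry things with more compound when no more dissolves. So I should expect a creeping current and values below steady state. Small differences in application timing could then pass for differences between lots.

Priming needs to be paired with a warm series. I will deliver a single ramp to about 60 °C in agonist-free solution, then maintain a subthreshold 42 °C throughout. Once the baseline is stable, I will give 10, 30, 60 and 100 µM, letting the trace decide when I switch. Heating reaches neighbouring cells, so each coverslip gets one recording. Since 42 °C is a working value supported by little evidence, I will confirm that our compound reaches a plateau at every step before adopting the curve.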